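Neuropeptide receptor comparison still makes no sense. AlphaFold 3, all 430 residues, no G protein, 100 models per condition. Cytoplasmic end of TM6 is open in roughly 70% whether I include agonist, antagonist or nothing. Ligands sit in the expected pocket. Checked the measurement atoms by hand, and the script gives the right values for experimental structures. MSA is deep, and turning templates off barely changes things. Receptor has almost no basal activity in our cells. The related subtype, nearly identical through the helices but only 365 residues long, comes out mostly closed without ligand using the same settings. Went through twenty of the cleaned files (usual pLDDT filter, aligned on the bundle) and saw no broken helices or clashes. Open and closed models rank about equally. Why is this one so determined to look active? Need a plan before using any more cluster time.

My best bet is that AlphaFold 3 puts the receptor's own C-terminal tail, or possibly ICL3, in the G protein cavity, propping TM6 open. That fits the extra 65 residues, and the pLDDT filter would have hidden the segment while leaving the helices open.

1. I'll reopen the unfiltered models and compare cavity contacts near R3.50 in open versus closed ones, which needs no cluster time. I'll also check unliganded models for the N terminus mimicking an agonist.
2. If the tail tracks opening, I'll cut the input just after helix 8 (or shorten ICL3 if that's responsible) and run 20 unliganded seeds, five models each, checking that helix 8 still folds. If opening drops, that implicates the segment, and I'll repeat the ligand comparison trimmed. Grafting it onto the shorter subtype tests the reverse.
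3. If both sites are clear and opening persists, training or MSA bias is next, so I'll try a shallow alignment with inactive templates.

Even after a fix, I won't treat open fractions as measures of efficacy or basal activity.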